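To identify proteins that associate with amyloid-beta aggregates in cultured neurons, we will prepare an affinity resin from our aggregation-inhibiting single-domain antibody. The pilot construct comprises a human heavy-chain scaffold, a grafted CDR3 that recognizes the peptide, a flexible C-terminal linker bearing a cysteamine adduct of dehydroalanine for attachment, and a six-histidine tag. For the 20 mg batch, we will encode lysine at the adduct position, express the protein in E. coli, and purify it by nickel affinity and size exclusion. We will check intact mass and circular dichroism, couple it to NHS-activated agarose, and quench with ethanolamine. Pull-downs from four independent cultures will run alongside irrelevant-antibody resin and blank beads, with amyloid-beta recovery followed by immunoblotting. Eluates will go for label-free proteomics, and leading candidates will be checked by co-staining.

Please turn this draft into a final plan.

The switch to lysine looks like the riskiest step, but I think it is sound. The cysteamine adduct of dehydroalanine is essentially lysine with sulfur replacing one side-chain methylene. Its amine is somewhat less basic, but both react with NHS esters, and this residue sits in a flexible linker away from the binding loop. There is little reason to reproduce that chemistry at 20 mg scale.

NHS agarose will also react with scaffold lysines and the N-terminus, so some antibody will be attached in unhelpful orientations. The pilot has those same amines, however, and the amyloid-beta immunoblot will expose a serious loss of capture. Size exclusion, intact mass and circular dichroism adequately cover aggregation, identity and folding.

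My larger concern is what enrichment over the controls will mean. Blank beads account for agarose binding, and the irrelevant antibody accounts for general stickiness, but neither carries the grafted CDR3. A loop that recognizes an aggregation-prone peptide could plausibly bind similar segments in other neuronal proteins. Those proteins would appear in all four replicates, alongside good amyloid-beta recovery, and look exactly like partners. I cannot say how common they would be. Co-staining would weed out some leading candidates, but it would leave the rest of the list untested, and abundant proteins can overlap with aggregates by chance.

For the final plan, express, purify, check and couple the lysine construct as drafted, and keep both control resins. Split each of the four cultures to provide a matched sample lacking aggregates, using vehicle if amyloid-beta is added, or suppressing its production from the outset with a beta-secretase inhibitor if it is endogenous. Pass equal amounts of lysate protein over the same batch of anti-amyloid resin, confirm the contrast by immunoblot, and analyse all eluates together. Advance to co-staining the proteins enriched over both this sample and the control resins.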